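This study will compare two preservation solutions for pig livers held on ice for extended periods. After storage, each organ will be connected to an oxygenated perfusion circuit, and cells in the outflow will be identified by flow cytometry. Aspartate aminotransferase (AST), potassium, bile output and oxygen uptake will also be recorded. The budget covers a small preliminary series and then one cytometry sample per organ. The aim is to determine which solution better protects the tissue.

The provisional primary sample will be perfusate accumulated over the entire recirculation period. Initial washout could favor the worse solution, because a severely damaged liver may shed few intact hepatocytes at first and many later.

That expectation rests on limited rat evidence, so the preliminary series will test it in fresh, moderately injured and severely injured pig livers. We will collect the initial washout, the mixed reservoir after three hours of recirculation, and a subsequent fresh flush. A fraction will be adopted only if it orders all three conditions correctly. Volumes will be scaled for pigs, and duration, temperature and pressure limits will then be fixed.

Cells will be concentrated at 200 g and stained within an hour, using hepatocyte, leukocyte and endothelial markers verified in pigs. The endpoint will be 100 × intact hepatocytes / all intact nucleated cells, accompanied by absolute counts because injury can shrink the denominator.

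Higher values should accompany higher AST, less bile and lower oxygen uptake. Conclusions will concern the solution groups, with no transplant threshold assigned.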